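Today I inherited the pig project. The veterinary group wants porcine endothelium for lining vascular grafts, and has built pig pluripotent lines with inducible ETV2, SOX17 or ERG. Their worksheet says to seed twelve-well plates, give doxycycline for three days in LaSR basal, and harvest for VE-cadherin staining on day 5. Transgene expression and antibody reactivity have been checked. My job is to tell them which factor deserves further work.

That worksheet would only tell me which factor suits one set of conditions. In human cells, sparse replating can take SOX17 from almost no VE-cadherin to nearly half positive, without longer induction or added growth factor. ETV2 can go from about a third converted to nearly all just by replacing LaSR basal with plain DMEM/F12. Effects that large could reverse my ranking.

So I need each factor in LaSR basal, mTeSR and plain DMEM/F12, with maintenance medium and added growth factors held constant. On day 2, I will lift half the wells with Accutase and reseed at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and continued doxycycline. The rest stay undisturbed, and both arms get uninduced controls.

I will score VE-cadherin, CD34 and CD31 separately and count converted cells, correcting for the fraction reseeded. FGF2 can wait, since with SOX17 it mainly supplies CD31.

The replating evidence rests largely on one human line, so my paired wells must show whether pig cells respond. Only then will I rank.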